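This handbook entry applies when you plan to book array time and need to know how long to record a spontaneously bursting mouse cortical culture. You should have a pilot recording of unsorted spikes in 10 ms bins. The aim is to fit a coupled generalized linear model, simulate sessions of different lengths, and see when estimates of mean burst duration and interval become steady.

Use negative-binomial counts to fit the pilot and to simulate every session.

1. Set the shape r first, since it determines the variance, λ + λ²/r at mean λ. About 0.2 works when the median electrode averages about 0.04 spikes per bin.
2. Include adaptation and saturation, because exponential versions largely fail to burst unaided.
3. Store the sampler and r with the fit. Poisson draws on those parameters produce frequent, overlong bursts, and a Poisson refit produces very rare ones. Either would base your booking on the wrong bursting.
4. Run each session length freely over several seeds, because the spread of the burst means shows their precision.
5. Compare with the pilot, since simulated durations and intervals run somewhat low.

Why do Poisson draws lengthen bursts? They remove noise that destabilizes the high-activity state. The share that adaptation or inhibition also has in ending bursts is unsettled, but the choice of sampler does not depend on it. Plan your booking from the negative-binomial runs.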